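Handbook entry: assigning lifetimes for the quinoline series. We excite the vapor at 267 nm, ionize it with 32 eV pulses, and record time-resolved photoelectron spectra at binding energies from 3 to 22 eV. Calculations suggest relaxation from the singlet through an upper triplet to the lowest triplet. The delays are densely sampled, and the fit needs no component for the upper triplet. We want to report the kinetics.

1. Identify the cation state left by removing each state's excited electron. A slow intermediate can go unseen when the probe cannot reach that state, particularly a triplet with a deep hole.
2. Compare with the probe. Here, 32 eV photons and the wide recorded window comfortably cover these valence holes, so that blind spot is absent.
3. Fit sequential kinetics convolved with the instrument response, as usual. No additional probe is needed.
4. Report the upper triplet as unresolved. If it is populated, fast decay or spectral overlap can explain its absence.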